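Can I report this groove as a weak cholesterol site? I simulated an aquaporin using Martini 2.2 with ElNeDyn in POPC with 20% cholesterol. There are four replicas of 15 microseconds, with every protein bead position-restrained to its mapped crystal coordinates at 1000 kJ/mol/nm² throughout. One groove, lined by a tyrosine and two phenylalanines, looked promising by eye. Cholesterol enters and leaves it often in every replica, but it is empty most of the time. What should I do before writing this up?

Yes, you can, after the ordinary occupancy analysis.

Low occupancy beside aromatics can be misleading when the elastic network is all that holds the protein during production. The network connects backbone beads, so a side chain can swing from the core into the lipid and reshape a groove without affecting backbone RMSD. You held every protein bead at its crystal position for the whole run, and that includes the rings. They could not swing out, so there is no reason to add orientation restraints or rerun on that account.

Go ahead as usual.

1. Define the site by its lining residues and choose a contact cutoff. About 0.6 nm between beads is common for Martini. Use the same rule for all grooves.

2. Discard the opening stretch of each run, during which the cholesterol distribution around the protein is still settling.

3. Calculate occupancy as the number of frames with cholesterol in the site divided by the number of frames analyzed. Do this separately for each replica.

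4. Report the mean and the spread across the four replicas. Neighboring frames are correlated, so treating them as independent would make the error bars too small.

5. Compare the early and late halves of the retained data, and count arrivals and departures. The frequent exchange you describe suggests that cholesterol has had ample opportunity to bind.

6. Compare the groove with other lipid-facing patches of similar size, and check that a modest change of cutoff leaves your conclusion intact.

If those checks hold, describe the groove as weakly occupied in this model at 20% cholesterol. State the position restraints in your methods, since the result applies to the crystal conformation and does not sample any adjustment of the protein around the lipid. A groove can look inviting and still bind poorly.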